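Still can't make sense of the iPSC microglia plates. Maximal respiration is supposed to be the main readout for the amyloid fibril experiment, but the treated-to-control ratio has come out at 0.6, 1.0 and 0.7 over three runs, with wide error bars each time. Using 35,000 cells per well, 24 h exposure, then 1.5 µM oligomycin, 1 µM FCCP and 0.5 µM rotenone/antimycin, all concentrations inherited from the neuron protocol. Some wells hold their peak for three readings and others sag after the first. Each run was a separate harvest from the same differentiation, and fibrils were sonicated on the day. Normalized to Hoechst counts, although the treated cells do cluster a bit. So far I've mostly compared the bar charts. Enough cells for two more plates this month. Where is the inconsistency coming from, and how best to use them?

My best bet is the FCCP dose, since it was never titrated for microglia. A peak that sags suggests too much, and near that threshold small differences in cell number or condition produce large swings. Oligomycin can also depress the subsequent peak. Next I'd suspect Hoechst undercounting clusters, which inflates treated values, then variation in harvest age or fibril sonication.

1. Start with the existing well traces. Check whether sagging follows treatment, low counts or edge position, and recalculate the ratios without normalization. If they converge, inspect the nuclear segmentation. If basal ratios are steady while maximal ratios wander, suspect FCCP. If both wander, suspect the cells or fibrils.

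2. Use plate one to test 0.25, 0.5, 1, 1.5 and 2 µM FCCP on both control and treated cells. Assuming 96 wells, use six per condition, with spare wells omitting oligomycin. Choose the lowest dose giving a full, sustained peak in each group. If none holds, titrate BAM15 instead.

3. Use plate two for the comparison at those doses, with at least ten wells per group, interspersed. Keep maturation time, fibril batch and sonication fixed, and use a lysate DNA assay if clusters defeat counting.

A real decrease remains plausible, but these harvests represent one differentiation, so confirm it in independent ones before publishing.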